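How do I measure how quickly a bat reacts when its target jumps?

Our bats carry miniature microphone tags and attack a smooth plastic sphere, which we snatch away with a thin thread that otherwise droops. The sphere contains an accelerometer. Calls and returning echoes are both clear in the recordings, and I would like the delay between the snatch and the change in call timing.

The biggest decision is time zero, and it should come from the bat's recording. A drooping thread first straightens and spins the sphere, exciting the accelerometer while leaving the echo nearly unchanged. That head start can be as long as the reaction itself.

Filter to your bat's call band, take the Hilbert envelope, and plot the segment after each call as a column in decibels. Convert delay to range using half the speed of sound in air. Where the sphere outruns the bat, its trace makes a V. Put zero at the apex, discarding obscured turns. If the sphere never outruns the bat, use the first abrupt change in slope.

Next, find the first 50 ms bin after zero in which the proportion of lengthening call intervals exceeds chance. Estimate chance from 1,000 random trial pairings, transferring one trial's delay from buzz start to zero onto the other's buzz.

Report gravity-free RMS acceleration as pull strength. This approach comes from porpoise work, so measure your own sensor's lead and confirm that echo strength and slope hold steady during it.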